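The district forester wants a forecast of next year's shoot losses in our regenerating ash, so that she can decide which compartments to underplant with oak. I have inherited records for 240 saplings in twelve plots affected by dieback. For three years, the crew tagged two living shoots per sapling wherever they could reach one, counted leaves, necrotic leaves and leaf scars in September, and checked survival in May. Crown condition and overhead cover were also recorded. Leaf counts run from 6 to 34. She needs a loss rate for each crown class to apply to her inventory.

Her decision rests on the rate for the worst crown class, and that is the rate I trust least. When little of a crown is alive, the handiest shoot is often a strong sprout from the collar. Such shoots can show little necrosis and survive the winter even on a very susceptible tree. If they hold half the tags in that class and hardly any die, I will report half the ordinary loss rate, and the compartments that most need oak may not get it.

I will work in this order.

1. I will recode shoots killed by girdling below the annual growth as missing, because their own leaves may not have been the source.
2. Within each plot and year, I will graph necrosis and death against leaf count, and against shoot origin if the crew can recover it.
3. I will put shoots with more than 20 leaves in their own class, adjust that boundary if the graphs call for it, and tabulate their share, f, by crown class. Pooled mortality equals (1 − f) × ordinary mortality + f × sprout mortality.
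4. For ordinary shoots, I will fit linked binomial logit models with tree and plot-by-year random effects. Necrosis depends on crown status and cover. Death depends on those two, necrosis probability and defoliation.
5. I will apply these mortality estimates to her inventory, then refit with all shoots to see which compartments change priority.

The evidence that sprouts fare better is thin, so my graphs have to confirm it here. If none of n sprouts died, their mortality could still be about 3/n at the upper 95% limit, or higher where they share trees.

The forecast will list saplings with only sprouts separately, with their crown scores, since a green base does not establish recovery. I will also ask the crew to replace dead shoots with ordinary branch terminals and dead saplings with symptomatic ones.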